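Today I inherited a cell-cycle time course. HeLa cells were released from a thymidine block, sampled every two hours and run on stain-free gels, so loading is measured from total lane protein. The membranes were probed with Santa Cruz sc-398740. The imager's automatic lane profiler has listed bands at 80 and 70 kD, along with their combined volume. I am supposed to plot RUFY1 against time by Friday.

I should leave the combined volume alone. With this antibody in HeLa, the 70 kD band outlasts RUFY1 knockdown, so it is non-specific despite being the short isoform's size. A steady contribution from it would flatten my curve. I will integrate just the 80 kD peak, keep its neighbour out of the baseline, divide by total lane protein and express that relative to time zero. My plot will say "long-isoform RUFY1". Since the supporting evidence is slim, I will confirm with an all-isoform knockdown that our lot behaves this way.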